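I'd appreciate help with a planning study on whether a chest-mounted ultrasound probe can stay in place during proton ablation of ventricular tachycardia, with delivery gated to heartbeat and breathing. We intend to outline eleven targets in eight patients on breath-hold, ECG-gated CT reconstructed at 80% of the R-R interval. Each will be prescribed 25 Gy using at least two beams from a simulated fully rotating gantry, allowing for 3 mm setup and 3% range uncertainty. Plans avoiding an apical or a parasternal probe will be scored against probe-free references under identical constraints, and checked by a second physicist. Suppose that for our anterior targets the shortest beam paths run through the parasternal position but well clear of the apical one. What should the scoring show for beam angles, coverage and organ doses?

Proton range depends on everything in the beam's path, so beams must avoid the probe with a margin, and longer detours irradiate more tissue on entry. Using one diastolic phase could make avoidance look too easy if you treated throughout the heartbeat, but gating to that phase leaves little residual motion, and your references share the same assumption.

For anterior targets, apical-probe plans should therefore essentially match the references in angles, coverage and organ doses. Parasternal-probe plans will need more oblique beams. With a full gantry, they should generally retain coverage at 25 Gy, at the cost of somewhat more dose to non-target heart or lung, depending on anatomy. The scoring should favour the apical position for these targets.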